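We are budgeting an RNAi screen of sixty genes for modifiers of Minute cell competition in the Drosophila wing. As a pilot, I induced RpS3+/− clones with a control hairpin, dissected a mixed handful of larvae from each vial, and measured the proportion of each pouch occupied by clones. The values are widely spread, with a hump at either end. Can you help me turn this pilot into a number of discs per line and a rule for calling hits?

The usual approach is to put the pilot's standard deviation into a power calculation, but yours probably includes a large difference between the sexes. Minute cells cover much less of the pouch in males. With male fraction p and sex means M and F, the pooled mean is pM + (1 − p)F, and pooling adds p(1 − p)(F − M)² to the average within-sex variance. You would budget for too many discs and still risk calling female-rich lines suppressors and male-rich lines enhancers.

1. Repeat the pilot with larvae sexed before dissection, taking both sexes from the same vials. The low hump is probably male, but confirm this instead of assigning sex from coverage. The evidence comes from one laboratory, so measure the gap under your own induction conditions.
2. Choose one sex for the screen. Females leave more room to detect a fall in coverage.
3. Calculate loser area divided by pouch area, and estimate its standard deviation, s, within that sex and within batches.
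4. Choose the smallest change worth finding, d. About 16s²/d² larvae per group, scoring one disc each, gives 80% power at a two-sided 5% level. A stricter threshold will need more.
5. Put same-sex controls in every heat-shock batch, because baseline coverage moves between batches. Call hits against those controls, allow for sixty comparisons, and retest in a fresh batch.
6. For each hit, take full-depth stacks and score the apoptotic fraction of losers within about 8 µm of winners and in clone centres. Border death has no detectable sex difference. A coverage change without a change in border death suggests a growth modifier.
7. Keep the sexes apart during follow-up, including Xrp1 knockdown, where the gap persists. Switching to autosomal FLP will not remove it either, and neutral clones do not show it.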